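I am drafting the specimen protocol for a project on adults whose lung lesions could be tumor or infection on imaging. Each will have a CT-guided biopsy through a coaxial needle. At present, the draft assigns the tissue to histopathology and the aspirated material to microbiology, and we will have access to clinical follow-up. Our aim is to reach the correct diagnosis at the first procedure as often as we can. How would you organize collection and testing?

The main change I would make is to give pathology some aspirate as a cell block. Expect cores to miss around one cancer in ten. Blocks miss more, but often in different patients, so using both can cut the misses by about half.

Begin with two or three cores in 10% formalin, requesting organism stains. With the gun removed and the introducer still in place, attach a 10 mL syringe and aspirate. Do so in any stable patient, whether coring went well or badly.

Keep unfixed portions for mycobacterial and fungal culture, tuberculosis PCR where plausible, and anaerobic culture if bacteria are suspected. Transfer the remainder to formalin for paraffin embedding. Nobody has established the best split, so ask both laboratories what they need.

Treat malignancy in either preparation as positive. A worrying lesion still needs pursuing if both are negative or an organism grows, since infection and cancer can coexist.

Support for this is limited, especially in ground-glass lesions, and any added risk is unmeasured. Log complications and each specimen's result separately, count inadequate samples from cancers as misses, and calculate the share of confirmed cancers that only the block detected.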